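How can a cell pass an identity test and still be the wrong cell? In inflamed mouse skin, some cells have both the markers and the nuclear shape of macrophages, yet probably do not descend from monocytes as recruited macrophages do. They inflate the count unless a further marker, Ly6G, separates them.

Similarly, rat fat stromal cells given the factor Sox10 acquire O4, a badge of the myelin-forming lineage, without fully converting. An inadequate treatment then appears successful. Both tests rely on features that a second population also possesses.

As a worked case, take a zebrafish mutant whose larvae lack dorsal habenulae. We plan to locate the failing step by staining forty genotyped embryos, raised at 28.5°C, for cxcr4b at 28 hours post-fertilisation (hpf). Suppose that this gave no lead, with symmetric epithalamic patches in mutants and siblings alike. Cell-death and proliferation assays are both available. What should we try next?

Moving to either assay would assume that a marker and a plausible shape had proved the progenitors present. But cxcr4b, like O4, is shared, and paired patches can deceive just as nuclear shape does in skin. At 28 hpf they consist mainly of pineal projection neurons, while habenular expression amounts to a few left-sided cells or none. We might spend months seeking the death of progenitors that never formed.

The next experiment is to repeat cxcr4b at about 36 hpf. Add HuC/D and nuclear stains, trace the pineal in dorsal confocal sections, and score the territory on each side, checking that essentially all stage-matched siblings are positive. Then examine habenular brn3a at 48 hpf. Normal cxcr4b followed by reduced brn3a would suggest a later defect, whereas loss of both would support an early defect in the progenitors.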